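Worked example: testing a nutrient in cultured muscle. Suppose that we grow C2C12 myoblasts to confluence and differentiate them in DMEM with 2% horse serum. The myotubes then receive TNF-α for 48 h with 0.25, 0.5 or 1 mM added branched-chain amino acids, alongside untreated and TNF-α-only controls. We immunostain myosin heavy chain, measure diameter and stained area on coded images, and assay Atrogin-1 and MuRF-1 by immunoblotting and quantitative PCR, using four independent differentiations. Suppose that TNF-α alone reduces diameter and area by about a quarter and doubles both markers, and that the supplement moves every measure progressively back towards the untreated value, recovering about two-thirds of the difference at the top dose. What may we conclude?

From the myotube's position, the supplement is a modest increase in nutrients that already surround it. Standard DMEM contains about 0.8 mM each of leucine, isoleucine and valine. Adding up to 1 mM raises the total by about 40%, or slightly more than doubles it if the dose refers to each amino acid. Over the next 48 h, the cell takes these up, oxidises some and senses leucine through mTORC1, while TNF-α promotes protein breakdown.

Could that extra load be toxic? To mimic rescue, it would have to kill thin myotubes selectively, raising mean diameter, and also depress both atrophy markers. Such killing should reduce the myosin-stained area, whereas area recovers with dose. The added osmotic load is at most about 1%, and these concentrations are ordinarily well tolerated by muscle cells. Toxicity is therefore an implausible explanation.

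A second possibility is that the cell responds to extra amino acids in the same way whether or not TNF-α is present. Without a supplement-only group, a general anabolic effect cannot be separated from specific interference with TNF-α signalling. This could account for much of the recovery, but it concerns the mechanism, and the myotubes would be better preserved in either case.

The supported conclusion is that added branched-chain amino acids partly protect C2C12 myotubes against TNF-α-induced atrophy, in a dose-dependent manner. At the top dose, diameter and area recover from about 75% to about 92% of untreated values, and Atrogin-1 and MuRF-1 fall from twice to about 1.3 times control. This is consistent with reduced ubiquitin-proteasome activity, although protein breakdown was not measured directly, and it does not establish a benefit in animals or patients.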